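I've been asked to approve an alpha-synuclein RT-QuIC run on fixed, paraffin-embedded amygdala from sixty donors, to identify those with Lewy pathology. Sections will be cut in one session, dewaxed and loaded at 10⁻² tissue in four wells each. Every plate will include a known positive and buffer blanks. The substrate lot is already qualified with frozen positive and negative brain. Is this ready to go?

A bad batch of substrate is what everyone asks about first, but this lot has passed qualification.

The gap I see is that a large dose of processed specimen enters an amplification reaction, while the negative controls contain no specimen at all. Blanks can't reveal signal that arises from the material or its handling, because they share neither.

In prion RT-QuIC, dewaxed brain at 10⁻² to 10⁻³ is more liable to give false signal than to inhibit. The cause isn't known, and not every laboratory sees it. Seeds can also travel between blocks on a microtome. Synuclein is a different protein, so this is only a suspicion, but if it behaves similarly we would assign Lewy pathology to unaffected donors while the blanks looked perfect.

I won't approve it yet. Each block needs a fresh blade for trimming and another for collecting sections. We then need a dilution series from 10⁻² to 10⁻⁸, using strong and weak positives and dozens of pathology-negative amygdala blocks processed identically. That should show whether concentrated negatives react in our hands. Any that do must be recut with fresh blades and retested, since a random event may disappear on a rerun while transferred seeds can keep reacting.

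Only then will I pick a single dilution for all calls. I'll examine 10⁻⁴ tissue first, meaning 1:1,000 of a 10% homogenate, but that figure is borrowed from prions, and I'll use whichever dilution best separates our own groups.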